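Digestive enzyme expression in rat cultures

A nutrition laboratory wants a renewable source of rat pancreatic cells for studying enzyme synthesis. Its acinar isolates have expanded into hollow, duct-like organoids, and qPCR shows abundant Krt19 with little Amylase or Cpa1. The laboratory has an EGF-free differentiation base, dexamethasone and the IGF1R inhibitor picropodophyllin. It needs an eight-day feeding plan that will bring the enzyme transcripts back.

Supply 10 µM dexamethasone and 0.2 µM picropodophyllin together on days 0 and 2. Change completely to base without either on days 4 and 6, then harvest on day 8. In mouse organoids, these drugs start acinar redifferentiation but hinder later maturation, so the strong enzyme rise follows their removal. Continuous exposure can look successful because Krt19 and Mki67 still fall. Since the timing is unverified in rats, run base-only and continuously treated wells alongside, and let day 8 Amylase and Cpa1 decide the schedule.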